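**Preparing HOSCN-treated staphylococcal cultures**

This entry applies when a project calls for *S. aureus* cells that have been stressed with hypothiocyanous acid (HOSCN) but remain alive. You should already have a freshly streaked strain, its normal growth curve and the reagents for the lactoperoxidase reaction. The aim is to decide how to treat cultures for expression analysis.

1. **Use LB.** Low thiol content makes RPMI tempting, but it misleads. Expect a recoverable lag of one to two hours from 135–250 µM in LB, and almost none in RPMI containing iron and glutamine. Our dilute stocks leave little room to dose higher.
2. **Make, filter and assay fresh HOSCN,** because it decays. For 2-nitro-5-thiobenzoate bleaching at 1 cm, molarity is ΔA412 × dilution factor / (2 × 14,150).
3. **Split three independent cultures at OD540 0.5.** Density affects detoxification.
4. **Add 0, 95, 135, 175 or 250 µM.** Balance volumes with buffer, since dilution mimics inhibition.
5. **Monitor for four hours** to capture recovery. The lag must outlast sampling, and 175 µM generally suits collection at 30 minutes.
6. **Confirm undiminished viable counts and *merA* induction.** Turbidity proves neither survival nor a stress response.
7. **Retitrate whenever conditions change.** The ranking is known only for COL with HOSCN. Before adopting RPMI, run one batch's top dose in both media, and suspect the stock if neither responds.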